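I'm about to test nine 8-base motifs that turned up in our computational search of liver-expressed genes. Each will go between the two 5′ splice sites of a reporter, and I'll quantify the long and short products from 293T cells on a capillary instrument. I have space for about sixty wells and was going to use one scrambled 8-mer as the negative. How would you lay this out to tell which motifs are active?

Spend your spare wells on different negative sequences. Seven controls and nine motifs in triplicate take 48 wells. Inserts that ought to be neutral don't agree in these reporters, and even published ones can suppress the proximal site. If your scramble did that, real suppressors could look blank and inert motifs could look like enhancers.

Design seven unrelated 8-mers free of exonic enhancers, exonic silencers and conserved intronic motifs of five to seven bases, checking every variant in each family. Transfect everything together and express each well as distal / (distal + proximal).

If a control turns out to match a motif and also shifts as that motif predicts, drop it and say so. Show any other odd controls. Run a t test for each candidate against the surviving controls' average at p < 0.01, and look at whether it falls beyond their scatter, because controls can pass that test too. Then compare it with your most suppressive control.

This makes baseline disagreement visible, without any established guarantee of better calls. Report motifs that clear all three comparisons as your strongest suppressors, and mark borderline ones as tentative.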